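Copper and zinc can be returned to the stripped enzyme SOD1 until its metal content and activity are fully restored. Meanwhile, the treatment can oxidize its free cysteines. The protein may then fail to aggregate, possibly because of that oxidation, and the bound metals receive too much credit.

A kinase used to phosphorylate a peptide fused to the protein 14-3-3 can probably also modify the connecting linker. The linker can then take the peptide's place in the binding groove, reversed, and be misidentified in a low-resolution crystal structure.

Neither preparation necessarily contains just the molecule its recipe promises.

**Worked case**

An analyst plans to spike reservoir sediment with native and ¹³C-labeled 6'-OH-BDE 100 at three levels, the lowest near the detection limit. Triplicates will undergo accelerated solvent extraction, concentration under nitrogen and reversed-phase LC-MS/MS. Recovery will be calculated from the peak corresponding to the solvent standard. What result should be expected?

The calculation assumes that an aggressive treatment has exactly one effect. Where side reactions are possible, the expected species dwindles and related ones accumulate. Extraction corresponds to the metal loading or kinase treatment, and both spiked compounds to the unintended targets, although the chemistry differs.

Apparent absolute recovery will therefore fall by roughly the fraction converted, on top of ordinary losses, and the lowest spike may be missed. Higher spikes are corrected for conversion only if native and label convert equally. The fraction itself must be measured locally.

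For this compound, the product is an unidentified OH-pentaBDE eluting shortly before the parent. It forms from both native and label, and accelerated solvent extraction enhances its formation. The analyst should locate the two peaks in the labeled channel of each injection, verify native peaks by coelution and the confirmation transition, and calculate

R = (native parent + native product)/(labeled parent + labeled product).

Equal response of parent and product is unverified, and sediment results may still be nearly twofold low. Use summed areas for calibration and recoveries too, and report those recoveries beside the concentrations.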